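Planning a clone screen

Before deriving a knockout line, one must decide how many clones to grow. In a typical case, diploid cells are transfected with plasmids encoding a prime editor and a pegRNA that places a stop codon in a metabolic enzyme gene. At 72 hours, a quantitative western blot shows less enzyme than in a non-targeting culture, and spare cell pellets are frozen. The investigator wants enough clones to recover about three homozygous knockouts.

Base the screen on the sequenced allele frequency, because the blot may promise more edited clones than exist. On reporters, a targeted nickase can depress protein without changing the sequence or the transcript level. Evidence at endogenous genes is thinner, so check with a matched transfection of the same guides and Cas9 H840A lacking reverse transcriptase. Any reduction relative to the non-targeting culture is background, even if RT-qPCR is flat.

Amplify the target from the frozen pellets and sequence it deeply. Calculate e as the number of precisely edited reads divided by all aligned reads, recording indels separately. If the two alleles were edited independently, a fraction e² of clones would be homozygous, and 3/e² clones would yield three on average. Alleles in one cell tend to be edited together, so this is only a planning guide.

Squaring magnifies any error in e. If protein loss were twice the true efficiency, the calculated screen would be four times too small. Finally, confirm the knockout in sequence-verified homozygous clones after the editor has been lost.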